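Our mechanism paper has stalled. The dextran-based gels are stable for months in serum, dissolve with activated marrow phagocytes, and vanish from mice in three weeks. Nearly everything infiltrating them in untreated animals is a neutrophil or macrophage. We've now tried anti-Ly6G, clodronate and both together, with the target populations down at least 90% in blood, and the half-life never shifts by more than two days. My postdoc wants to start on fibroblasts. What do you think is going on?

My best bet is that phagocytes are still responsible, and the depletions leave enough at the gel to do the job. Blood counts can be a poor guide to tissue. Systemic clodronate liposomes reach implant macrophages poorly, and immature neutrophils keep emerging under anti-Ly6G. The antibody also masks Ly6G, so your 90% could be an overestimate if you gated on it.

I'd consider three explanations, in this order:

- The gels still contain plenty of phagocytes. You describe the infiltrate only in untreated mice, so examine gels and surrounding tissue from double-depleted and control animals at about days 3, 7 and 14. Get absolute counts using CD11b, Ly6C, CD64 and intracellular S100A9 and Ly6G. If cells persist, try adding anti-CSF1R for macrophages and a CXCR2 antagonist for neutrophil recruitment.
- Depletion works locally, but the survivors are enough. If your gel is oxidation-sensitive, a few continually recruited neutrophils may sustain nearly normal degradation. Titrate activated marrow cells onto gels to see whether degradation plateaus at low numbers. Either way, block the chemistry too: test catalase, a myeloperoxidase inhibitor and Nox2-deficient cells, alongside esterase or protease inhibitors suited to your crosslinker.
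- Something else at the site is sufficient, such as tissue enzymes or mechanical fragmentation, which serum stability doesn't exclude. Implant gels in cell-excluding diffusion chambers beside free gels. Continued loss points to soluble factors, while protection implicates cell contact or loading.

The quickest first step is staining any saved explants from depleted mice for myeloperoxidase and CD68. Even a small remainder leaves your hypothesis open.

For the paper, I'd take whichever pathway matters in culture into mice, since disabling it can stop degradation where depletion doesn't. If that is oxidants, Nox2-deficient (gp91phox) animals are commercially available and lose the respiratory burst in both cell types, so they won't tell you which is responsible. Match controls for sex and background. Measure remaining dextran with a covalent label, since the knockouts' exaggerated inflammation can inflate implant size. A gel altered to resist that pathway would make a strong second line of evidence. You can also irradiate and transplant marrow, then see whether degradation stalls and resumes as phagocytes return to the gel, though this affects many lineages. Include a hydrolytically degrading control gel, which should be unaffected.

I'd start on fibroblasts only if gels still disappear on schedule with phagocytes disabled or verifiably absent. Your postdoc can add PDGFRα to the panel now to see whether they expand after depletion.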